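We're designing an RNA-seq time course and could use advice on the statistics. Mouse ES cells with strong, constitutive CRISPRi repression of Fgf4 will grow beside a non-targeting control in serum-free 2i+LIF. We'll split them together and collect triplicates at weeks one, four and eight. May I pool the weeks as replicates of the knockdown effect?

Pooling treats time in culture as irrelevant. For cells deprived of a self-made factor in a defined medium, that is an assumption, since early health doesn't guarantee lasting growth, even when the factor's main pathway is drugged in both groups.

If your knockdown gradually slowed, late samples would carry signatures of slow growth and low density. Cells that escaped repression might also take over. Pooling would blend these states into one misleading effect.

Complete loss is the precedent. Fgf4-null mouse ES cells can proliferate very poorly in long-term serum-free 2i+LIF, despite MEK inhibition, through an unidentified mechanism. They should be maintained in 2i+LIF containing 10% fetal bovine serum, taken away at least one day before experiments. A knockdown may retain enough FGF4 to escape this, so check.

Carry both lines with and without 10% serum, recording cumulative doublings and Fgf4 expression through week eight. Keep week as a term in your model. If the knockdown slows serum-free and serum sustains it, sequence the serum-maintained pair, after at least one day in serum-free 2i+LIF before every collection.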